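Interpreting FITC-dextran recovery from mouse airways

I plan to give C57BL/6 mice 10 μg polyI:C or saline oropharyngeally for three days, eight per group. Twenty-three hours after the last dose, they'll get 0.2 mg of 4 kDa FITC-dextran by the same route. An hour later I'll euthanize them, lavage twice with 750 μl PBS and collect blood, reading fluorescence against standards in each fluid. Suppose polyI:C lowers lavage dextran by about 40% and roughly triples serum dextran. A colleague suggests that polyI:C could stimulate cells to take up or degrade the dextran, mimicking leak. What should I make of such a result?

Less dextran in the airways together with more in the blood is the pattern expected when polyI:C makes the epithelial barrier leakier.

Your colleague's alternative starts from something real, since polyI:C activates cells and recruits phagocytes that can take up dextran. To explain your result, though, they would have to remove a large share of a 200 μg dose within an hour and also raise its concentration in serum. Uptake of small, soluble dextran is largely by drinking the surrounding fluid. As a rough estimate, a million phagocytes would take in a microlitre or less in an hour, whereas the dose arrives in tens of microlitres. That could account for a few percent, well short of 40%. Uptake also traps the label in endosomes and lysosomes, which would leave less available to reach the blood.

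Degradation could raise serum fluorescence only if cells rapidly released large amounts of labelled fragments. Mammalian cells break dextran down slowly, and they would first have to internalize it, so the same limit applies. Passage between epithelial cells readily explains both measurements for a molecule of this size.

Provided the differences are consistent across your eight mice per group, you can conclude that polyI:C increased the permeability of the lung epithelium to 4 kDa dextran. Cellular uptake might contribute slightly to the lavage loss, but the tripled serum signal supports real leak.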